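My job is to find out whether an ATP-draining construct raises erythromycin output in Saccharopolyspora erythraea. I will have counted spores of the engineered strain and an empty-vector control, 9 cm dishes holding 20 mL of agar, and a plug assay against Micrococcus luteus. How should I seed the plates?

The vector itself might alter production, but the control carries it too.

What bothers me is that a culture on finite food can create the very state I am engineering, and a stimulus already present adds little when supplied again. Tobacco lysate incorporates an unnatural amino acid without the engineered loading enzyme, probably because its own enzymes do the job. If crowding does my construct's job, the control will read high and I will undervalue the drain.

In Streptomyces, dense plating can induce antibiotics, probably through starvation, and equalise zones by 10⁵ spores despite chemical differences. Results there are mixed, and for this organism it is only a suspicion. I will therefore start at 10³ viable spores per plate, check 10⁴ and 10⁵ too, and compare where growth is reproducible and control zones are small. Any tie goes to LC-MS.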